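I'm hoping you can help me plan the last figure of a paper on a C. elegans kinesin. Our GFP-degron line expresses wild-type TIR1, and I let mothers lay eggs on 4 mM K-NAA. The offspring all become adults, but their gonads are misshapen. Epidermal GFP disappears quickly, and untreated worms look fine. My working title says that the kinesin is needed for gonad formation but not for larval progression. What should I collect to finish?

Submitting now could label a protein as gonad-specific when larvae also need it to grow. A strain that yields abnormal adults on K-NAA can arrest on IAA. Rapid epidermal clearance does not exclude this, since imaging does not predict which auxin hits harder. Few targets have been compared, so you need to check yours directly.

Build the figure around four treatments: 4 mM IAA, 4 mM K-NAA, an ethanol control and plain agar. Diluting a 400 mM IAA stock calls for 1% ethanol in that control. Use identical timed egg lays throughout, and give the TIR1-only parent every treatment too.

Track 100 or more offspring per treatment daily through day four, plotting the fraction arrested and their stage. Examine adult gonads, and extend your imaging to several tissues after at least two hours on each auxin.

If IAA reproducibly stops larvae while controls thrive, change the title. If both auxins clear GFP and permit adulthood, report the gonad defect with no larval arrest detected, and test a null before claiming more.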